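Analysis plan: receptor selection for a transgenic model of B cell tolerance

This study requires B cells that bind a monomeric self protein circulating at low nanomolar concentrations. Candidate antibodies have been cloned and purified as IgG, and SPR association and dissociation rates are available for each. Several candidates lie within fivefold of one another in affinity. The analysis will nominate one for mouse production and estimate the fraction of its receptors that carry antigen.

Candidates will be ranked by occupancy measured near the physiological antigen concentration on B cells expressing the membrane form. Where this order conflicts with SPR, the cellular order will prevail. Soluble affinity can misrank receptors even when antigen is monomeric and expression is matched, so it will serve only for coarse sorting.

**Cells.** Every candidate and a nonbinding control will be expressed in the same B cell background. All comparisons will use an identical, narrow gate on surface immunoglobulin, stained with a Fab to prevent crosslinking.

**Primary endpoint.** Singly biotinylated antigen, including the mouse protein, will be titrated from physiological levels to saturation. The series will be repeated with unlabeled antigen and a noncompeting detection antibody, using rapid washes of fixed duration. Occupancy will be calculated as (signal − background)/(saturating signal − background) and interpreted as the combined result of binding and retention.

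**Supporting endpoint.** Cells loaded with labeled antigen will receive excess unlabeled competitor. The decay will be fitted to signal = background + amplitude × exp(−koff × t), giving a half-life of 0.693/koff.

**Confirmation.** Calcium will be recorded when cells preloaded with low-nanomolar biotinylated antigen are crosslinked with avidin. Anti-IgM will be the positive control. Responses to high-dose soluble antigen will be excluded from ranking because they can favor a receptor that retains antigen poorly. Before any line is made, cells will be transferred into the intended strain, since capture can depend on the host. Spleen and draining lymph nodes will be stained for bound endogenous antigen about a week later.

**Interpretation.** Evidence for rank reversal is limited to very few antibodies and lacks a direct comparison in animals. We will not assume that membrane expression strengthens binding. Any disagreement will be reported without assigning a cause, because isotype, membrane context and SPR error could each contribute.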